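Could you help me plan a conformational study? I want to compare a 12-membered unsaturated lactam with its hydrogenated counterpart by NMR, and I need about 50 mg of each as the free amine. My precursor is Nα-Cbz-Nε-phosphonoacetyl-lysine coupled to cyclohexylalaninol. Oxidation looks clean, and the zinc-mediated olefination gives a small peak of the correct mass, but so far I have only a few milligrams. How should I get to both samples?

The yield of this closure depends strongly on which amide nitrogen carries a substituent. With both present as NH, it is usually modest. With 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, you can hope for roughly four fifths. The same group on the central amide, although that looks like the natural hinge, can leave you with no ring, probably because it shields the neighboring aldehyde. Both samples pass through this step, so rebuild the precursor with ε-Dmb.

Begin before the phosphonate goes on. Warm Nα-Cbz-lysine overnight at 40 °C in methanol with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN. Collect the solid and acylate it with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. Then couple unprotected cyclohexylalaninol using PyAOP and DIPEA.

Take a small portion forward first, since the steric explanation is an inference and your side chain may behave differently. Give it 90 minutes with 1.2 equivalents of Dess–Martin periodinane in dichloromethane, followed by thiosulfate and bicarbonate washes. Deliver the crude aldehyde over two hours into THF containing 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine, for a final concentration near 5 mM. Leave it overnight at room temperature.

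Verify that the aldehyde has gone, that the vinyl coupling is about 15 Hz and that the mass belongs to the monomer. A dimer would make your conformational comparison meaningless.

After scaling up, heat the product in 9:1 TFA/thioanisole at 50 °C for four hours. This frees the amine and restores the ring NH, so Dmb will not bias your spectra. Avoid aqueous TFA with triisopropylsilane, which leaves a persistent N-benzyl contaminant. Finally, purify thoroughly, because sulfur residues poison palladium, then hydrogenate half and convert both samples to their free bases.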